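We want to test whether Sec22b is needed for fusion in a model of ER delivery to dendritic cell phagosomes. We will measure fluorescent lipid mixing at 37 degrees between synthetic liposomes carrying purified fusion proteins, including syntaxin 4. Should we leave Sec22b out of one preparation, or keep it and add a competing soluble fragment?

Taking a protein away can overstate one of its roles if another process also depends on it and affects the readout. In dendritic cells, Sec22b shRNA can nearly abolish IRAP/syntaxin 6 storage endosomes without changing ER or lysosome markers. Losing IRAP independently speeds phagosome maturation and compromises cross-presentation, which is why cellular work needs both markers measured against residual Sec22b.

For that to happen, there must be endosomes to lose. Your tubes contain only the lipids and proteins you add, so omitting Sec22b cannot disturb such a compartment. Use the straightforward omission, which asks directly whether the protein is required, whereas a fragment might inhibit by tying up its partners. Keep the lipids and other proteins matched, compare initial mixing rates, and interpret a drop as a requirement for Sec22b in this reaction.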